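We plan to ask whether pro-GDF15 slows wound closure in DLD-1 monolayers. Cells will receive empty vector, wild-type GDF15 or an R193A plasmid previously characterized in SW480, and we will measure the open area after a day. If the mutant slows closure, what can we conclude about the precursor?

The plasmid was characterized in another host. Secreted protein reflects both construct and cell: R193A shifts medium toward precursor in SW480, yet Caco-2 still yields a mature-sized band. DLD-1 therefore needs its own comparison.

Mature protein appears mainly outside cells, so collect medium from C-terminally tagged wild type and mutant. Probe one reducing blot for the tag, excluding endogenous GDF15. If both lanes show mature-sized protein, first try scanning the whole precursor for two arginines separated by two residues, which gives only candidate backup sites. Credit the precursor alone only if mutant-derived mature protein is negligible.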